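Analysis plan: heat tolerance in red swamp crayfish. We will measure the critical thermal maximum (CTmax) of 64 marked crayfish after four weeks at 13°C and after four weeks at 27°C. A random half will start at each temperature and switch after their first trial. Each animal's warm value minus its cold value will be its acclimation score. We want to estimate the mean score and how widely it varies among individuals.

Before scoring any animal, estimate the gap between the two sequences separately at 13°C and 27°C. Fit CTmax ~ temperature * order + (1 | crayfish), and report both contrasts with 95% confidence intervals.

In the killifish Fundulus heteroclitus, earlier warm acclimation and testing leave CTmax about 1°C higher after a month in the cold, while warm values show no detectable difference. Should crayfish behave similarly, warm starters will get smaller scores, and pooling will pass that off as individual variation despite randomization. We will therefore also report the mean and spread within each order.

These contrasts cannot identify the unbiased order, so a pilot will precede the main work. Fifteen crayfish will stay at 13°C while 15 matched animals undergo warm acclimation, a warm trial and four cold weeks. Both groups will be tested cold on the same days.

We will retain the schedule if the pilot interval lies within ±0.3°C, our limit for a negligible gap. Otherwise, we will try starting every crayfish with eight cold weeks, followed by four warm weeks, alongside constant-temperature controls.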